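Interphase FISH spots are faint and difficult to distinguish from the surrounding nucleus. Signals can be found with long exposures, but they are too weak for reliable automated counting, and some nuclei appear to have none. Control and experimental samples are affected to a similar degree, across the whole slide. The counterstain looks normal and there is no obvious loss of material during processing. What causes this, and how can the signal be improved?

Uniformly weak signal in both controls and samples points to a shared step, most likely poor probe access or incomplete denaturation, followed by weak probe, overly stringent washes or the imaging setup. To separate these, hybridize your probe and a proven one, ideally with a similar target size, to your material and to a preparation that has worked before. If both fail only on your material, work on pretreatment. If only your probe is weak, replace it. If everything is faint, check denaturation, washes and optics.

For access, limit formaldehyde fixation of cells to about 10 minutes and try 0.005% pepsin in 10 mM HCl at 37 °C for 3, 6 and 12 minutes. Paraffin sections need heat pretreatment and considerably stronger digestion. Choose the time that clears the haze while leaving nuclear outlines crisp. Check the temperature actually reached by the slide, then compare denaturation at 75, 80 and 85 °C for five minutes, and hybridize overnight at 37 °C, sealed and humid.

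Nick-translated probes should be about 200 to 500 bp, with good dye incorporation. Try twice the concentration in a mix containing 10% dextran sulfate, adding Cot-1 DNA if the probe contains repeats. If the whole nucleus gets brighter along with the spots, you need better blocking rather than more probe.

Faint spots on a very clean background suggest excessive washing. For conventional DNA probes, two minutes in 0.4x SSC at 72 °C is typical, so try a few degrees cooler or more salt. Oligo probes generally need gentler conditions.

Use fresh antifade, matched filters and a high numerical aperture oil objective, and collect stacks at 0.3 to 0.5 µm steps, since apparently empty nuclei may have spots outside the focal plane. If the target is simply too small, cover more of the locus or use tyramide amplification. Before trusting automated counts, check that about 95% of normal control nuclei show the expected number.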